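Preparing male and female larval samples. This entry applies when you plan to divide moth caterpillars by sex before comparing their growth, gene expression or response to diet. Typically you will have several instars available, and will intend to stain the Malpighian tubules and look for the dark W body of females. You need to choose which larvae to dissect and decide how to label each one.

Bigger nuclei do not guarantee a bigger W body. In Lobesia botrana females it is clear in third instars, tiny or sometimes not visible in fifths, and fragmented in adults. My own suspicion is that transcribed regions of the W hold its copies apart.

1. Choose third instars where possible, since a negative from a late larva can be a female.
2. Fix briefly in Carnoy, stain with 1.5% lactic acetic orcein, and read the oval, lower-ploidy nuclei. Include independently sexed larvae of that stage to confirm your calls.
3. Check the exact species before using older larvae, because relatives differ. Fifth instars of Grapholita funebrana and Eupoecilia ambiguella keep a large body and are reasonable material, but in G. molesta it is relatively small.
4. Unless your species is known to keep a large body, sex about 20 late larvae of each sex by their gonads and score about 30 nuclei apiece blind. This shows whether negatives can be trusted.
5. If the sexes separate cleanly, label by the stain. If they overlap, turn first to the testes or ovaries and label each larva at dissection.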